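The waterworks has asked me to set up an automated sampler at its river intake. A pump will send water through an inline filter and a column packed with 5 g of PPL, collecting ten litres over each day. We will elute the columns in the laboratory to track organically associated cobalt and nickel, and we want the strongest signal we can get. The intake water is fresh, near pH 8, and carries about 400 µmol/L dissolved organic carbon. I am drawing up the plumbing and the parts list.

I need a dosing pump and a mixing coil between the filter and the column, feeding enough trace-metal-grade HCl to hold the stream at a measured pH of 2. A direct connection would have the same weakness as a bench cartridge at pH 8, with most ligands remaining charged and leaving with their metals.

Acid frees some metal, but yield scales as carbon retained times metal per carbon, and the first term rises about fourfold. I expect roughly four times the cobalt and up to about twice the nickel.

A day's load is 4 mmol carbon, within the column's allowance of about 5 mmol. Columns will be conditioned with methanol and then 0.01 M HCl. After loading, each gets two column volumes of that acid, nitrogen drying and at least 25 mL methanol. A tap before the dosing point will supply water for totals.

I am borrowing these factors from sparse bench evidence, so commissioning will include blanks and replicate runs of one water with dosing on and off. Our records will specify metal extractable by PPL at pH 2.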